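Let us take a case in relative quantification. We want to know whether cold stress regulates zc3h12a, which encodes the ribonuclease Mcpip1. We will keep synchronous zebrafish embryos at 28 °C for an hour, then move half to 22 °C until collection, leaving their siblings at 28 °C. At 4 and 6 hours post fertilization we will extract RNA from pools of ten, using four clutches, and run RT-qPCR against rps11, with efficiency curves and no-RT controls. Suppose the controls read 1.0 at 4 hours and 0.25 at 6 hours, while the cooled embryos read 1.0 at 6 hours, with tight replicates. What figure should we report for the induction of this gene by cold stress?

The assay measures how much zc3h12a transcript is present relative to rps11. Dividing 1.0 by 0.25 gives a fourfold difference at 6 hours, but abundance reflects maternal supply and decay as well as new transcription. The controls fall fourfold in two hours, during the period when maternal messages are being cleared, so anything that postpones that fall will look like induction.

Cooling does postpone development. At 22 °C, zebrafish embryos develop at roughly two thirds of their rate at 28 °C. One warm hour followed by five cool hours therefore corresponds to roughly 4.3 hours of normal development. The cooled embryos will be near sphere or dome stage when their siblings reach shield. If cold had no specific effect on this gene, they should read close to the 4-hour control value of 1.0, which is what is observed. Tight replicates cannot separate these explanations, because every clutch is delayed alike.

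A change in rps11 with stage or temperature could also shift the ratio. It would need to be fourfold to explain the whole difference, which is unlikely for an abundant ribosomal protein transcript, although a second reference would help in measuring any small residual effect.

No figure for cold induction should be reported. The defensible statement is that cooled embryos contain four times as much transcript at the same clock time, but about the same amount, a ratio near 1, as controls of approximately the same stage. Delayed developmental decline is the likeliest explanation. Testing for regulation requires collecting both groups at matched morphological stages, with cooled embryos reaching shield at roughly 8.5 to 9 hours, and comparing the curves by stage. Intron-spanning assays specific for unspliced transcript would show whether new transcription contributes.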